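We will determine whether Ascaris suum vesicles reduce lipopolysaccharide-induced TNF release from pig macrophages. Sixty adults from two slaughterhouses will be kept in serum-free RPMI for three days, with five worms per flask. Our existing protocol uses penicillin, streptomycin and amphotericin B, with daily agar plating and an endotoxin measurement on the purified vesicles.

**Contamination control and exclusions.** That protocol could leave mycoplasma alive and undetected, allowing it to accompany vesicles and alter TNF through TLR2. We will supplement all washes with 10 µg/mL ciprofloxacin and all culture medium, including daily replacements, with 5 µg/mL. Every flask's daily harvest will undergo a mycoplasma luminescence assay before pooling. Harvests failing either this assay or plating will be excluded from the TNF analysis, however low their endotoxin. Since support for the regimen is limited, separate flasks without ciprofloxacin will provide a check on contamination, motility and vesicle activity.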